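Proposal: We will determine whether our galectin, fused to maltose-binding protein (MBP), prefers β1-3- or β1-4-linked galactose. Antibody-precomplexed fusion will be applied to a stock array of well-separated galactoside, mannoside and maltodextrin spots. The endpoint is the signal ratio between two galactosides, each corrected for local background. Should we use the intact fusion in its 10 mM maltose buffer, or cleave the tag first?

Review: A tag with its own binding site will meet printed ligands that it prefers to the competitor in the buffer. That arrangement can leave signal despite a large excess of competitor, probably aided by multivalent attachment. With MBP in maltose, maltotriose and longer chains may stay bright, which is why an open-ended screen benefits from the tighter competitor maltotriose.

To mislead you, however, those spots must enter the conclusion. Your ratio uses two galactosides, which MBP doesn't bind, and their own local backgrounds. Glowing maltodextrins elsewhere contribute to neither term.

Cleavage would cost protein without improving the answer. Use the intact fusion in its present buffer, wash as usual, and calculate the ratio from the replicate galactoside spots as proposed.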